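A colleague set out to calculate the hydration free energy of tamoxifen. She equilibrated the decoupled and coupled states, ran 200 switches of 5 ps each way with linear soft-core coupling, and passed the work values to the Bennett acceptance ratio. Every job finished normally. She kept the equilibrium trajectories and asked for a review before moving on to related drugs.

At this speed, water probably remains inside tamoxifen too long, inflating dissipation. She should rerun with soft cores plus enveloping distribution sampling:

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].

Her decoupled (A) and coupled (B) trajectories supply the means μ and standard deviations σ of U_B − U_A. With E = (1−λ)μ_A + λμ_B and, initially, s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B), delayed water triggers stronger coupling and departs earlier. That feedback requires negative s. Her work must include the shifting offset, and her A-to-B estimate needs E(1) added.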